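A molecular biologist naturally assumes that a standard cloning bacterium will copy DNA faithfully. Give it the genes for a complete antiviral defence system, though, and every colony may return a broken version. The working system possibly harms its host, leaving damaged copies to prosper.

Cell biologists can be caught out too. Hamster cultures chosen for lacking a surface sugar can be taken over by cells that produce it, making the sugar seem irrelevant in binding tests. Their source is unknown, but again growth has quietly changed the material under study.

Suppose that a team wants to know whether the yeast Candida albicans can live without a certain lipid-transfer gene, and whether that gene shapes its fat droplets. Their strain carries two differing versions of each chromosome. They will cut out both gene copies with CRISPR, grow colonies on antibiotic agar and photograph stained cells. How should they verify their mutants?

These colonies must also multiply before anyone inspects them. Here the deletion can remain perfect while its surroundings change: most of one chromosome can be replaced by its partner's version. Such loss of heterozygosity can appear in every independent mutant, possibly because the others die. A vital gene may then seem expendable, and odd droplets may reflect thousands of variants that have lost their counterparts. Changing strains, the cloner's remedy, would only change the question.

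Matching mutants and a PCR test at the gene therefore prove neither point. The team should sequence whole genomes from the immediate parent, every mutant and controls given other edits by the same method. The telltale sign is a stretch where the parent's fifty-fifty mixture of variants becomes all one kind. If every mutant has a long stretch, they should claim survival only in that altered background, and restore the gene in each before linking it to the droplets.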